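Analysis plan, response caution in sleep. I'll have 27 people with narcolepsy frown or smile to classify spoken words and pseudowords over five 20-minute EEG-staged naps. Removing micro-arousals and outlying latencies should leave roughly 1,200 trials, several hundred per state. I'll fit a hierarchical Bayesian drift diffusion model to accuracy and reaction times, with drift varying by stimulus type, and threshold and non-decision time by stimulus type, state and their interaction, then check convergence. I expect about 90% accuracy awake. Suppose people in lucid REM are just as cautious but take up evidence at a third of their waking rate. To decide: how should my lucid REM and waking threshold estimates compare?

A diffusion model separates drift from threshold using accuracy and latency together. Lower drift makes responses slower and less accurate, while a higher threshold makes them slower and more accurate. Cutting drift to a third at a fixed threshold would take accuracy from 90% to roughly 68% and lengthen decision times by about 30%.

Could that be mistaken for caution? In this model it could, because drift varies only by stimulus type. Both states must share a compromise drift, too low for waking and too high for lucid REM. Non-decision time can shift the latency distribution but cannot stretch it, so threshold has to absorb the longer, more spread-out REM responses.

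The lucid REM threshold should therefore come out somewhat higher than the waking one, although true caution is identical. The chains may converge perfectly, but the model will overpredict REM accuracy and underpredict waking accuracy. I will let drift vary by state too, check predicted accuracy and latencies within each state, and confirm that simulated equal thresholds are recovered as equal.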